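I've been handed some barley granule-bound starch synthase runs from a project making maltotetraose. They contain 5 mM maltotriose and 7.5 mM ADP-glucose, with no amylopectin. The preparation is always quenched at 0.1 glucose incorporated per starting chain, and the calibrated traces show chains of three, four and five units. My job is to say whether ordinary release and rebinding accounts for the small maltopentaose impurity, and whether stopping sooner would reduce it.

My instinct is to use Poisson statistics, which assume that all the chains react equally fast. When would that fail for this enzyme? It changes behavior around eight units, where activity climbs sharply and elongation appears to turn processive. If I were starting from maltoheptaose, or letting chains grow that far, I would need a model with separate rates.

These chains stop at five units, though, and the question concerns only this preparation. Activity is nearly constant from three to seven units, so the ordinary calculation applies.

With mean incorporation m, the fraction of chains carrying j additions is exp(−m)m^j/j!. For m = 0.1, that predicts about 90.5% maltotriose, 9% maltotetraose and 0.45% maltopentaose. The ratio of impurity to desired product should be m/2, or one to twenty.

I'll convert the peaks to mole fractions and compare that ratio with the prediction, allowing for replicate error. If they agree, I'll report that release and rebinding is enough to explain the impurity under these conditions. Halving the incorporation should then halve the ratio, at the cost of about half the yield.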